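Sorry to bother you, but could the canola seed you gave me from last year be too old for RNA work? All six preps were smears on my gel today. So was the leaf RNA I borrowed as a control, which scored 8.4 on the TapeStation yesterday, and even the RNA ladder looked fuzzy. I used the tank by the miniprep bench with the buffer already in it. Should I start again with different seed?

No, keep the seed. Your good leaf control and the ladder suffered too, so the gel is the likely culprit, probably through RNase A from minipreps in that tank. Year-old canola normally gives good RNA, and your preps may be fine.

- Clean the tank, tray and comb with RNase remover, then rinse with RNase-free water.
- Use fresh buffer, a new 1% gel and fresh formamide loading dye. Heat samples at 65 °C for five minutes and chill before loading.
- Run the ladder, leaf control and two preps, or just use the TapeStation.

If the controls are sharp and yours still smear, re-extract from the same seed using only 20 to 30 mg. And it's no bother, that control was a good idea.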